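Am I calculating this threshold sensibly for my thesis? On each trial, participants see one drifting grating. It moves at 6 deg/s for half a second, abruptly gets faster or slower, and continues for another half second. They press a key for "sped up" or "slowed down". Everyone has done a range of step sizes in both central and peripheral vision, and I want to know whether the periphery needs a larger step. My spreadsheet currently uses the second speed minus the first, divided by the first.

Yes, your spreadsheet has the right quantity.

That formula causes trouble when a trial contains two presentations, one at a constant speed and one stepping symmetrically across it. Participants can then compare the two endings, which are separated by half the step. Quoting the total makes them seem around 1.4 to 2 times worse than in ordinary speed discrimination, even with identical sensitivity, so one measures from the constant speed instead.

Your trials have a single grating. There is no constant comparison interval for the step to straddle, and so there is nothing to halve. Carry on like this:

1. Keep the sign of each step, using x = (second speed − 6)/6. Slowing trials will have negative values.
2. For each participant and location, fit a cumulative Gaussian to the probability of answering "sped up" as a function of x. Allow a small lapse rate, handled the same way at both locations.
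3. Record the 50% point. This is the step that looks like no change, and it captures any bias towards one answer.
4. Calculate the threshold as the distance from the 50% point to the 75% point. It is already a fraction of the first speed, and multiplying by 6 converts it to deg/s.
5. Subtract each person's log central threshold from their log peripheral threshold. Find the mean and its 95% confidence interval, then exponentiate to get a ratio. If the lower limit exceeds 1, you have evidence that peripheral vision needs a larger step.
6. Plot the fits over the responses to confirm that your steps cover the rising part of each curve.

In the thesis, describe the result as a single-interval threshold for judging the direction of a speed change, and give the formula so readers know which scale you used.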